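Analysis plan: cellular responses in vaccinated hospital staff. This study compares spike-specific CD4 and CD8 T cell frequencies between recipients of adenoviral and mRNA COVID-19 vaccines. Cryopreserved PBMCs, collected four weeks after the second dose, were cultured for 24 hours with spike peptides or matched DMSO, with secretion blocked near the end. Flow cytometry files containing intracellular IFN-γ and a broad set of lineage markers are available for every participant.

The primary endpoint will be restricted to conventional T cells. At this culture length, IFN-γ released by specific cells induces IFN-γ in MAIT, γδ and NK cells, which may form the majority of positive events. A plain CD3/CD8 gate would therefore partly measure each participant's MAIT abundance. We will not rely on DMSO subtraction or CD69 positivity for correction, because bystander activation is peptide-dependent and also raises CD69.

From live, single CD3+ lymphocytes, analysts will exclude TCRγδ+ cells and MR1/5-OP-RU tetramer-positive MAIT cells before defining CD4 and CD8 subsets. For each subset, the endpoint is 100 × IFN-γ+ conventional cells / all conventional cells in that subset, minus the same quantity in DMSO.

Quality control will compare MAIT frequencies between paired wells. A drop after stimulation will be flagged as possible marker downregulation and incomplete exclusion. Flagged samples will be repeated with an eight-hour stimulation, when bystanders should contribute little. The vaccine comparison will also be shown without exclusions, as a sensitivity analysis only.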